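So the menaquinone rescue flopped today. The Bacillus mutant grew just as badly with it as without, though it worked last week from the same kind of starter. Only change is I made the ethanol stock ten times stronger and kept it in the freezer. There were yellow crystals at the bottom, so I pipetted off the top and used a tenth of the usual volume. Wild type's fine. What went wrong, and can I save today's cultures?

The menaquinone almost certainly crystallised out. It dissolves poorly in cold ethanol, so the liquid on top was much weaker than intended, and a tenth of the volume gave the mutant too little. Wild type makes its own and wouldn't notice.

Today's cultures are worth trying to save. Warm the closed stock to 37°C in the dark and vortex until every crystal has gone, then dilute it to last week's concentration. If it won't clear, dilute the whole tube tenfold with ethanol, crystals included, or make it fresh. Add last week's volume to the warm cultures while swirling, so it disperses quickly.

Split the mutant culture first and give half ethanol alone. Growth picking up only in the supplemented half over the next few hours confirms the explanation, though there may be a lag. Recovered cultures will do for a yes-or-no rescue, but repeat the experiment for growth rates or expression, since these cells have been starved.

Set up a supplemented starter from a fresh colony tonight, because prolonged poor growth favours suppressors. If the redissolved stock fails on that too, remake it from powder, as light degrades menaquinone. From now on, keep foil-wrapped aliquots at the original strength, and warm each one and check that it's clear before pipetting.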